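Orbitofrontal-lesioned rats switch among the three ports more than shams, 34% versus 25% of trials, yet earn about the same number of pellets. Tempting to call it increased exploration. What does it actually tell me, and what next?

It tells you that the lesion makes choices less persistent, at little cost on this schedule. Calling that exploration requires showing that the switches favour informative ports, so for now I'd write "increased switching." Equal earnings say little, because quite different strategies can pay alike when the ports are similar in value.

I'd consider four explanations, in this order:

- The rats may assign credit poorly, as reported after orbitofrontal lesions in monkeys. Staying would depend less on what that port just delivered, and rewards might reinforce earlier choices instead.
- They may be less sticky or noisier. Lower stickiness adds switches after both wins and losses, especially between similarly valued ports. Noise also sends them to clearly poor ones.
- They may overreact to the last outcome, which would concentrate the extra switches after omissions.
- They may really seek information. Switches would favour the port left longest, after accounting for its value.

Start by plotting win-stay and lose-shift for each rat. Then take switch trials alone and ask which of the two remaining ports was chosen, the richer or the longer neglected. This is the advantage of three ports, since it separates leaving from choosing where to go. Check for circling and adjacent-port preferences, because simple rotation always picks the longest neglected port.

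Next, run a mixed regression on the last five choices, rewards and their pairings, with lesion interactions and random slopes by rat. Follow it with a learning model containing a choice trace and an uncertainty bonus, and check that it reproduces the 34% and 25%. Those simulations will also show whether the extra switching should have cost anything. Compare pellets per trial, since session totals can hide different trial counts.

If the accounts remain tangled, run sessions with stable, well separated probabilities, such as 80%, 20% and 20%. Continued switching after learning would suggest a deficit. To test information seeking directly, use forced trials to leave one port undersampled before a free choice.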